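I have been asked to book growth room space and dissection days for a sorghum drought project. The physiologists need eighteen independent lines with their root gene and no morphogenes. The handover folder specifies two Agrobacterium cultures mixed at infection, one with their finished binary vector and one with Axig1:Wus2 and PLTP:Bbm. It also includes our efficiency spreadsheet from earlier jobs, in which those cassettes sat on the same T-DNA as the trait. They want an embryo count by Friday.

My count depends on usable events per embryo, so can I trust that spreadsheet? In those jobs, each regenerating cell made its own WUS. This time I need cells holding only the root gene to respond to WUS from next door. Axig1 is weak, and the rate could be close to zero. No safety margin would cover that.

My first task is therefore to obtain a vector with PLTP driving both Wus2 and Bbm. The PLTP already on Bbm is unlikely to rescue the present one.

With that swap, I can start from roughly one usable event per ten embryos. Eighteen divided by 0.10 is 180, and doubling for batch variation and poor expression gives 360 embryos. That rate already excludes escapes and morphogene carriers. I will identify those by PCR and establish independence from T-DNA junctions.

I will mark the booking as conditional on the new vector. The promoter evidence is slim and this trait may yield less, so I will recalculate from the first batches before confirming the later dates.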